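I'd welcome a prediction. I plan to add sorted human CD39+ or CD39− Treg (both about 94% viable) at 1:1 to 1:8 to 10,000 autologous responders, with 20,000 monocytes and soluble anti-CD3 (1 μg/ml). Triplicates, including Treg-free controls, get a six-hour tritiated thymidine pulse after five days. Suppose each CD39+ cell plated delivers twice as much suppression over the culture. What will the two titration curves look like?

Let's draw the doses first. From 1:8 to 1:1, we plate 1,250, 2,500, 5,000 and 10,000 Treg. If each CD39+ cell delivers twice the suppression, those wells behave as though they held 2,500, 5,000, 10,000 and 20,000 CD39− cells. Our twofold dilution series turns that advantage into a shift of one step.

Could unequal survival mislead us? Matching viability at 94% rules out a meaningful starting imbalance, although the subsets could still die at different rates over five days. To create a twofold gap by itself, one would need roughly half as many live cells as the other through the period that matters. More decisively, our premise is suppression per cell plated over the whole culture, which already includes any deaths. Survival could contribute to why the subsets differ, but it cannot change this prediction.

We should also ask whether the Treg add counts of their own, since thymidine does not identify the dividing cell. They would need to incorporate a sizeable share of the responder signal to obscure the shift. Sorted human Treg proliferate poorly with soluble anti-CD3 and no added IL-2, so we expect at most a slightly raised floor at the highest dose.

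We should therefore see the highest counts in Treg-free wells and two curves descending as Treg numbers rise, with the CD39+ curve below the CD39− curve. On a log dose axis they should have similar shapes, with CD39+ at 1:8 matching CD39− at 1:4, 1:4 matching 1:2, and 1:2 matching 1:1. Plotted as percentage suppression, the CD39+ curve lies higher and reaches half-maximal suppression with about half as many cells. The vertical gap should be widest in the steep part of the response and narrow wherever suppression approaches its ceiling or becomes negligible.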